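A western blot can show no band for the receptor US28 while the cells go on signalling strongly through it. The probable reason is that a little receptor keeps the downstream enzymes almost fully occupied. More generally, when a response levels off at a low dose of protein, removing most of that protein can make it seem unimportant.

**Exercise.**

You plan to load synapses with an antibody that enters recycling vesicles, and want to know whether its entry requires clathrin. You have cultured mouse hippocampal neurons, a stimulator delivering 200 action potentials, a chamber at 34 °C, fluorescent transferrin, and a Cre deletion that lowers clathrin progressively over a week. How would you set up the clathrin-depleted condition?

**Solution.** Clathrin stands where the receptor stood, and vesicle retrieval, which carries the antibody in, stands for the signal. A partly depleted neuron may load well, suggesting a clathrin-free route where none has been shown. The shapes differ, though. Receptor signalling fades gradually, whereas retrieval can hold and then fail abruptly, so your samples must be closely spaced.

Retrieval can be barely affected with one quarter of the clathrin left and severely slowed with one eighth, even in a warm chamber. Transferrin uptake is mostly gone at the first of these levels, so its inhibition doesn't certify your depletion. Published results conflict, and you should test this in your cultures. Once loss nears 70%, sample every day until it reaches 90% or more. Divide background-subtracted clathrin staining by that in untransfected neighbours. Plot transferrin uptake, retrieval rate and antibody entry against this fraction, and judge the antibody where retrieval has fallen.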